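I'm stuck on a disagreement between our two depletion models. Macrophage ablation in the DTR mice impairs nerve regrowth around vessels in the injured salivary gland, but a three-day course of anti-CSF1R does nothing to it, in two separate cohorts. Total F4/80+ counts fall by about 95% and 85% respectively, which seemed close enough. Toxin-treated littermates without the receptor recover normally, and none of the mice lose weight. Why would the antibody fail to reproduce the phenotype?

My best bet is that the antibody spares the macrophages that matter. Your totals leave 15% versus 5%, a threefold difference, and those survivors could include most of a small population around vessels and nerves. In the adult submandibular gland, brief CSF1R blockade strongly depletes the abundant CD11c+ cells beside the epithelium, which dominate the total, but can relatively spare the rarer CD206+ CD163+ cells near vessels and nerves. That sparing varies between labs and regimens, and both subsets can be lost, so check it in your mice. Toxin killing depends instead on expression of your DTR driver.

Timing is the next candidate. Antibody depletion develops more slowly, and recruited monocytes can refill an injured gland once blockade wanes, so similar counts on one day may hide different coverage during regrowth. Alternatively, the DTR phenotype may not come from macrophage loss alone. Depending on the driver, you may also remove monocytes or dendritic cells, and abrupt cell death can itself cause inflammation. Your littermates exclude toxicity of the toxin alone, but neither of these effects.

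The quickest test is to stain sections from both models, ideally ones you already have, for F4/80 or IBA1, CD206 or CD163, CD31 and beta III tubulin. Count macrophages next to vessels and nerves at injury and during early regrowth, and back this up with absolute counts of each subset per gland. Sections are especially useful because digestion can recover these cells poorly. Persistence only after antibody supports a spared subset, while loss followed by early return points to timing. If that niche stays equally empty in both, compare monocytes, dendritic cells and neutrophils by flow.

For the next cohort, I'd start antibody one to two weeks before injury and continue through regrowth. With AFS98, around 400 micrograms IP three times weekly is a reasonable pilot. Longer dosing may still leave CD206+ cells, so confirm local depletion before scoring nerves, and include isotype controls and a DTR group as the positive control. If the cells persist, try PLX5622 chow at 1,200 ppm or a driver targeting that subset.

If sustained local depletion still leaves regrowth intact, suspect something specific to the DTR model and test it with a second driver or macrophage add-back. For now, the antibody result doesn't show that macrophages are dispensable.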